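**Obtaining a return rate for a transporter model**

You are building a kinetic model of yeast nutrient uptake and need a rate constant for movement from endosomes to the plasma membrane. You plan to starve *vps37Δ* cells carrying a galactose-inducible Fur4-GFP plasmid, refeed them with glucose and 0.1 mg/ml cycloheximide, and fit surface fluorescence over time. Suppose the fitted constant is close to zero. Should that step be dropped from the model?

Flat curves arise here because cycloheximide, usually assumed to spare recycling, prevents detectable Fur4-GFP return in refed *vps37Δ* cells. Nobody knows why. Your constant would describe only drug-treated cells, and normal clearance from the surface would not validate it.

Stop synthesis through the promoter instead. Induce with galactose for 90 minutes, add glucose for 20, and remove carbon for 60. Restore glucose without the drug, then record surface fluorescence and uracil uptake for an hour. For other transporters, compare recovery with and without cycloheximide first. Keep the return step, and fit it to the drug-free curve.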